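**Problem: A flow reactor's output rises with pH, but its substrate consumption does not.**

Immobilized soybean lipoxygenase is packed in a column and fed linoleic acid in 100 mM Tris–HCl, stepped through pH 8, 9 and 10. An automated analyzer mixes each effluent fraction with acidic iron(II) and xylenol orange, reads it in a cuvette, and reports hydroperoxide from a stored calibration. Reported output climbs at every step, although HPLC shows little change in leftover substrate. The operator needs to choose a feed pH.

**Likely cause:** The stored calibration fits only the buffer in which it was made. On any instrument, this color reaction (the FOX assay) depends on the sample's buffer and pH, despite the large excess of acid. With 440 mM perchloric acid, equal hydroperoxide concentrations can give about twice the signal in Tris at pH 10 as at pH 8.

**Remedy:**

1. Make a blank and a standard series in each of the three feed buffers, using the batches pumped through the column.
2. Run them through the analyzer exactly as you run fractions, and store three slopes, each fitted to its linear region.
3. Collect feed that has bypassed the enzyme as a control at each pH.
4. Calculate concentration as (effluent absorbance − control absorbance) / that feed's slope, and only then choose the pH.

**Verification:** A known hydroperoxide concentration should now read correctly in all three feeds. Use linoleic hydroperoxide if available, since the evidence for the buffer effect is limited and concerns only cumene hydroperoxide.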